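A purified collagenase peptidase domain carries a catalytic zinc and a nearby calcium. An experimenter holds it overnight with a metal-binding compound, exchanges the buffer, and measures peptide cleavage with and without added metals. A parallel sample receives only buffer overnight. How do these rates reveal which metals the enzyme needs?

Model the treated enzyme as three fractions: still active (a), reversibly emptied (r), and permanently inactivated (d), with a + r + d = 1. If fully loaded enzyme has rate V, then:

v(no metal) = aV

v(restored) = (a + r)V

Fold rescue = 1 + r/a

The chelator determines r. In the collagenase T peptidase domain, overnight phenanthroline puts about half the activity into d and essentially none into r. Zinc, calcium and both therefore fail to rescue, although the enzyme needs zinc. EDTA instead populates r, which recovers when given both metals together.

Meanwhile, a remains substantial, possibly because closed molecules shield their metals. If a is about a quarter, rescue cannot exceed about fourfold.

The procedure follows. Treat overnight with 10 mM EDTA at 4 °C, desalt, and add nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both. Estimate V from mock enzyme given both metals, since unsupplemented enzyme may already be depleted.

Findings differ across laboratories, so check r for your enzyme by piloting both chelators with all four additions.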